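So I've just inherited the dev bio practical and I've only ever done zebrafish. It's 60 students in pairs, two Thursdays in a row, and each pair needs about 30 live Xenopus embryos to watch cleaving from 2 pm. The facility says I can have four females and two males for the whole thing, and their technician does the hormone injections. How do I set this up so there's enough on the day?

Use two females and one male each Thursday. You need 900 embryos per session, so aim for 1,500, which two good laevis females should cover. Clutches can fail, so if the facility's ethical approval allows, induce all four both weeks, then rest them three months. Expect as many eggs the second week, but fertilise 1.5 times as many, since fewer may cleave.

Have the technician prime with 50 units of hCG on Monday, then give 500 late on Wednesday, holding them at 16 to 18°C. Ask for testes to be dissected on Thursday morning and kept cold, and for help squeezing.

Fertilise batches at noon, 12:30 and 1:00 with macerated testis, flooding with 0.1× MMR after five minutes. At 22°C, first cleavage takes about 90 minutes, then divisions come half-hourly. After 30 minutes, dejelly in 2% cysteine, pH 8, for about four minutes and rinse well.

As insurance, fertilise a batch at 10:30 and hold it at 14 to 16°C.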